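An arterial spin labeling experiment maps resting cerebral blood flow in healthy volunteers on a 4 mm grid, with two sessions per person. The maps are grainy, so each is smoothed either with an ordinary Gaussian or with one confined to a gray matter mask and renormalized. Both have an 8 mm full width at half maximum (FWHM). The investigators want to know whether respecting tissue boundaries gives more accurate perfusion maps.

Each voxel contains perfusion signal plus noise. Suppose that noise is independent, with variance σ². Smoothing with weights w summing to one leaves variance σ²Σw². A plain mean of N voxels leaves σ²/N, so the filter effectively averages N = 1/Σw² voxels.

For a separable kernel, N multiplies across dimensions. Here each axis contributes about three, giving 27 in a volume but nine in an idealized cortex one voxel thick. At identical FWHM, the masked filter therefore leaves √3, or 1.7, times the noise standard deviation. Any score that penalizes smoothing can favor it just for averaging less.

It follows that the comparison must hold N fixed. Pass repeated unit-variance white noise volumes through each person's pipelines, including resampling, and take N = 1/output variance. Narrow the ordinary Gaussian until its gray matter median N equals the masked filter's. Score both, alongside unsmoothed maps, against the other session.

A surviving advantage supports masking, although if neither beats the unsmoothed maps, masking merely harmed agreement less. Since real noise is spatially correlated, check the match using real residual variance.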